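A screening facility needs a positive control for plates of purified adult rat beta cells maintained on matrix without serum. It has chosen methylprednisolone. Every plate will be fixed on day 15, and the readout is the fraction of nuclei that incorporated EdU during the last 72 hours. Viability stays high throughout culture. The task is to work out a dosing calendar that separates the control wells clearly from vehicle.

A nucleus adds to the steroid signal only if its cell is alive, responsive and replicating during labeling. Among live cells, therefore, roughly:

Extra labeled fraction = fraction responsive at first dose × fraction of those recruited during the pulse.

The first factor can approach zero by day 6 despite excellent survival, making an active steroid look inert. It is preserved by starting no later than day 3. The second stays substantial through two weeks of continuous exposure, so postponement gains nothing. It follows that we should dose from day 1, renew every three days and label on days 12–15.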